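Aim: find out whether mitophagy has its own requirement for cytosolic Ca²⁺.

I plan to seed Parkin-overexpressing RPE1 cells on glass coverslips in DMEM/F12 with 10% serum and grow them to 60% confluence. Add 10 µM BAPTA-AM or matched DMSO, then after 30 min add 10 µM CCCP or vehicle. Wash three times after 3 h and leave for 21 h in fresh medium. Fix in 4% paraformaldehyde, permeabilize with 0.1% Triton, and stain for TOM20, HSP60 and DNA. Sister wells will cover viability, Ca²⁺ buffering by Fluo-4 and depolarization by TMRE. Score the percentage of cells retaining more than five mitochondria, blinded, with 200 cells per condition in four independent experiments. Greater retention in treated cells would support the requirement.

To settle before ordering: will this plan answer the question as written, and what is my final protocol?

I picture a cell that has accumulated BAPTA for half an hour and then loses mitochondrial ATP production to CCCP. It now depends on glycolysis while carrying a concentrated foreign compound and the by-products of ester cleavage. BAPTA can disturb metabolism independently of calcium binding, so this cell might stay alive yet lack the energy to clear its mitochondria. Fluo-4, TMRE and viability could all look as expected while retention had nothing to do with calcium.

Even if calcium is responsible, the cell must build autophagosomes and fuse them with lysosomes to remove anything. Chelation can interfere with those shared steps. Mitochondria would then remain because autophagy generally had stalled, which would not show that mitophagy has its own requirement. Staining both TOM20 and HSP60 guards against mistaking outer membrane protein degradation for clearance, but cannot separate these explanations.

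After washing, surviving mitochondria can repolarize and lose PINK1, while BAPTA gradually leaves the cell. A delay during the pulse could therefore become lasting retention. That limits what I can say about a complete block, but still reveals impairment, provided the DMSO cells clear their mitochondria after CCCP. Serum esterases could reduce loading, although Fluo-4 already checks for effective buffering. I would leave those steps alone.

As written, I think the plan carries a high risk of a misleading positive. My final protocol would keep your schedule with two additions. First, include a similarly loaded, low-affinity BAPTA analogue in ester form, confirming in the Fluo-4 wells that it buffers little calcium. Second, measure starvation-induced autophagic flux under the same chelator exposure, using LC3-II with and without bafilomycin. Retention with BAPTA but not the analogue, alongside preserved general flux, would give me moderate confidence in a requirement particular to mitophagy. If the analogue also causes retention or general flux falls comparably, the question remains open.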